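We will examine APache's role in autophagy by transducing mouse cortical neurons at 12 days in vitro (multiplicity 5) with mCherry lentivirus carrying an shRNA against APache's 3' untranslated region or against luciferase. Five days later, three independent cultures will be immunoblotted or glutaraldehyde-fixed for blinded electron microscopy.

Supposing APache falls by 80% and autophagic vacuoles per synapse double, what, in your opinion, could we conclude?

Let's ask what else our treatments do to these neurons. Lentivirus can stress them, mCherry can accumulate in lysosomes, and hairpins compete for microRNA machinery. The luciferase control shares all of these at the same multiplicity, so we would need a substantial mismatch in expression to explain a doubling. Glutaraldehyde can distort membranes, but both groups receive it, and it is unlikely to create cargo-filled vacuoles in just one.

The hairpin sequence is the ingredient we haven't matched. It could silence another transcript, and an 80% fall in APache doesn't exclude that. APache's association with AP-2 and vesicle trafficking makes an on-target effect the likelier explanation. Since we target the untranslated region, expressing the coding sequence alone offers a direct rescue test.

We also have a snapshot, in which faster formation, slower degradation or reduced transport out of the terminal could each double the count.

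We could conclude that the knockdown works and causes autophagic vacuoles to accumulate at synapses, supporting a role for APache in their normal turnover. Rescue would secure the attribution to APache. To say whether autophagy is induced or clearance impaired, we would need LC3-II measurements with and without bafilomycin, ideally alongside live transport imaging.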